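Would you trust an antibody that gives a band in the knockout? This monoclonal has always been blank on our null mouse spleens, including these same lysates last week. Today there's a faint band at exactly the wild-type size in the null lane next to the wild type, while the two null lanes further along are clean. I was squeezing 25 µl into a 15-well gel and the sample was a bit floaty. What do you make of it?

Yes, I'd still trust it. This looks like wild-type sample spilling into the next well. The band is the right size, it appears only in the neighbouring null lane, and the same lysates were blank last week. A true cross-reaction should show up in all three nulls. Also, 25 µl is at or beyond the capacity of many 15-well gels, and a floaty sample drifts easily.

One repeat should settle it:

1. Load 10 to 15 µl per well, or use a 10-well gel if you need the full volume. A more concentrated sample buffer will help you fit in the same amount of protein.

2. Make sure the samples sink. Check that the sample buffer ends up at 1x, with about 10% glycerol, and mix the stock well after thawing. Spleen is rich in DNA, so if the lysate is stringy and follows the tip out of the well, sonicate it or treat it with nuclease, then spin it down.

3. Put the suspect null well away from the wild type, and leave a lane of sample buffer between genotypes. Flush the wells first, load slowly with fresh gel-loading tips, and add the wild type last.

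4. Expose for at least as long as you did today, so that a blank lane means something.

If the band disappears, it was spillover and you can carry on. If it follows that null sample to its new position, the tube has probably picked up some wild-type lysate, so go back to an untouched aliquot or make a fresh prep. If you have room, run the old tube and the fresh aliquot on this same gel and save yourself a round. Only if fresh lysate from that spleen is also positive would I regenotype the mouse and check the tissue labels.

Use the repeat for any figure or quantification, since today's wild-type lane lost some sample and other lanes may have mixed too.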